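A red reporter called mpeg1:mCherry is meant to let you count macrophages in a living zebrafish larva. At a tail wound, however, some neutrophils glow red too. Count every red cell, and a drug that holds back only neutrophils can seem to affect macrophages.

Fly researchers have a genetic switch, moody-GAL4, for manipulating certain cells on the brain's surface. Early in larval life it also operates in deeper cells, whose contributions may then be assigned to the wrong place. Both tools select more than their reputations suggest.

Now try a choice from microbiology.

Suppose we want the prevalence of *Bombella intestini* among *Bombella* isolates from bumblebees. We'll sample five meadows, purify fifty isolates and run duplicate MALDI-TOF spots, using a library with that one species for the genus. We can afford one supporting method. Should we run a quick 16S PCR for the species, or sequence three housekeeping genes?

Once again, a label decides what gets counted, in a population where we haven't asked who else carries it. A high score is our red glow, and any unlisted sister species are our neutrophils or deeper cells. They would push the prevalence up. In the fish, a second colour sorts things out. Our PCR may not, because close relatives often share primer sites.

Consider *Streptobacillus*. A sister species with only about 89% genome identity can score at least 2.0 as *S. moniliformis* and pass both diagnostic PCRs, even when the sparse library rejects distant relatives. All that agreement establishes just the genus. Laboratories differ on this, so for our bees we must check.

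Choose the sequencing. Write "*Bombella* sp." until a tree containing the type strains places an isolate inside the species cluster, and hold back doubtful names until average nucleotide identity can be tested against the 95–96% boundary.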